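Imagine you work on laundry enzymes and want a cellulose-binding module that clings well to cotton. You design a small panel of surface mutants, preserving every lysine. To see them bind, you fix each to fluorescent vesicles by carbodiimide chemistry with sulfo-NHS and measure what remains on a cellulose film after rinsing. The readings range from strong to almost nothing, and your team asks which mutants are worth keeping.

Before discarding any, notice that each mutant sat two examinations. It had to attach usefully to a vesicle, and then it had to grip cellulose. Failing either gives the same reading. Preserving lysines doesn't equalize the first examination, because other substitutions probably affect both the amount coupled and the direction it points. We have little evidence on how common this is, so you must test your own panel.

Give the parent and all mutants one Avi-tag position, at an end remote from the cellulose-binding surface. Let BirA add biotin there, remove the unreacted biotin, and confirm labeling by gel shift. Now distribute them over portions of one neutravidin vesicle preparation. Titrate from about 1–4 nM protein per 1 µM lipid, and compare at equal molar loading, stopping at or before the maximum. Include a blocked surface without cellulose for each mutant.

A mutant that recovers was probably let down by its coupling. Your new ranking reflects multivalent binding, so don't quote it as affinity. Direct coupling is still fine later, for a single module you have validated that way.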